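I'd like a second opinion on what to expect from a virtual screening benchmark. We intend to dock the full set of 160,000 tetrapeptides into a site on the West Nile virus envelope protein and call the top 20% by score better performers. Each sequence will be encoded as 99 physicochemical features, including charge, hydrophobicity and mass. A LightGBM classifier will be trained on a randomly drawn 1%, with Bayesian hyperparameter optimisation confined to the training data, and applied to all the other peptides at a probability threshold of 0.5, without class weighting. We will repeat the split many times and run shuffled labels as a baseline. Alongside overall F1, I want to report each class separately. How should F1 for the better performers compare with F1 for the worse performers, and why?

I start with the class sizes. A 1% draw gives me 1,600 training peptides, about 320 of them better performers, and leaves roughly 31,700 better and 126,700 worse performers for testing. Every mistake is a false positive for one class and a false negative for the other, so both F1 scores carry the same error count. Each is twice that class's correct calls, divided by that quantity plus the total errors. The class with more correct calls therefore wins, and the worse performers have a fourfold head start.

Could 320 positives be too few? A larger sample would probably help somewhat, especially with position-specific effects. But each amino acid appears about 80 times at each position, and docking scores usually depend substantially on size, aromaticity and charge, which these features capture. I expect useful learning, with errors concentrated near the cutoff. Any shortage would also hurt the minority's F1 most, widening the gap.

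I also wonder about the unweighted 0.5 threshold. It will probably send borderline peptides to the majority class, lowering recall for the better performers. To reverse the ranking, the model would need the opposite bias, wrongly promoting at least three quarters of the worse performers, which is implausible here.

So I expect F1 to be clearly lower for the better performers, in essentially every split. As a rough illustration, 65% recall and 75% precision would give them 0.70, against 0.93 for the worse performers, though the actual values depend on how noisy the docking is. With shuffled labels, I expect nearly everything to be called worse, giving F1 values near zero and 0.89. I would report each class against its own baseline and state how overall F1 is averaged, since the high majority score mostly reflects prevalence.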